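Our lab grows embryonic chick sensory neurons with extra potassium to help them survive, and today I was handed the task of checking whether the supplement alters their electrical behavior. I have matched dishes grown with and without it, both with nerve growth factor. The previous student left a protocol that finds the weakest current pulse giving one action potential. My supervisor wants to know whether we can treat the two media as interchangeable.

Matching first-spike currents wouldn't settle this. Long depolarization can leave a neuron able to fire at the edge of a pulse but unable to keep going. My instinct is to avoid ramps because they inactivate sodium channels, yet that is probably what makes them sensitive to a reduced reserve.

So each neuron gets two stimulus shapes, from −60 mV, within an hour of leaving its medium. First come 1 s ramps, their peaks rising 10 pA at a time until firing is repeatable, with 1 nA as the maximum. Then come 1 s steps to find rheobase, followed by spike counts at that level and at twice, three times and four times as much.

I mustn't throw away a neuron that ignores every ramp while still spiking to a step. It belongs in the nonresponding fraction, and its ramp rheobase is censored at my maximum. Those two outcomes will lead my report.

I don't know that chick cells behave like mammalian ones, so I'll first see whether most unsupplemented neurons fire within this range.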